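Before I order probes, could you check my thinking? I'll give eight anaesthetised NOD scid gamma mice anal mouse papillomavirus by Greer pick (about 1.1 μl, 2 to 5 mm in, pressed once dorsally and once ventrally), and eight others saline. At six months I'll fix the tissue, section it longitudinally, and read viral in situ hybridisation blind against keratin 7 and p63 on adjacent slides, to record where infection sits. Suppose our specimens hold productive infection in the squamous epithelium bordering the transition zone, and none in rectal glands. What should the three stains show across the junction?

The main practical issue is scale. The mouse transition zone is narrow, roughly tens to a few hundred micrometres, whereas your insertion depth varies over 3 mm and the inoculum occupies about a cubic millimetre. You will probably expose both squamous and glandular surfaces, so a sharp viral boundary would fit the virus's preference for squamous epithelium. Adjacent sections about 5 µm apart are close enough to align that boundary, although they cannot reliably show that one cell carries two markers.

Six months also allows many rounds of epithelial turnover, but the virus persists in basal cells and these mice lack the adaptive immunity to clear it. Thickening or dysplasia may expand the p63-positive layers and make keratin 7 patchier. It would have to erase the squamous-to-glandular architecture to defeat your mapping, which is unlikely in the specimens you describe.

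Moving from anus to rectum, you should see viral hybridisation signal in the stratified squamous epithelium up to the junction, often in patches. It should be strongest in the suprabasal and upper layers, where productive infection amplifies viral genomes, and weaker basally. On the adjacent slide, that same epithelium should show nuclear p63 in basal and parabasal cells, extending higher if dysplastic. The strongest viral and p63 signals therefore need not occupy the same layer.

Keratin 7 should highlight a narrow band of transitional cells at the junction, overlying or partly overlapping the last p63-positive cells, with ordinary anal squamous epithelium largely negative. Viral signal should approach that band and may overlap its edge. Beyond it, rectal glands should be negative for both virus and p63. They may show some keratin 7, so use morphology and the end of p63 staining to place the boundary. Saline controls should show the same landmarks without viral signal. Your three stains suit the question.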